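Dear colleague,

Chemists use falling ultraviolet absorbance to track the disappearance of S-nitrosoglutathione. When a thiol and plenty of selenite drive the reaction, later products absorb in the same place. The signal rebounds, and an endpoint understates how much was destroyed.

Materials scientists use rising fluorescence to track crosslinking in silk mixed with tissue matrix. Their peroxidase and peroxide also diminish the matrix's glow, possibly through oxidation, so crosslinking reads low. For both groups, starting the process also moves the background.

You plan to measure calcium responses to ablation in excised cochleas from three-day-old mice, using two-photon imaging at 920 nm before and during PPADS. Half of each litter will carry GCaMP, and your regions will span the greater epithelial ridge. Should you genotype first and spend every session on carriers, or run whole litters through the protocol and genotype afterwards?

Your lesion, like their reagents, acts on the whole specimen, and any optical side effect will land in the measurement. GCaMP is your intended signal, while the ridge is your reaction mixture or matrix. It can brighten after damage without indicator, probably because ATP makes supporting cells shrink. With carriers alone, you would count that as extra calcium, and its suppression as calcium inhibition.

Run whole litters. The chemists can separate their phases in time, but your unwanted signal lasts about a minute, much like the real one, and PPADS reduces it too. Neither property establishes calcium, so the non-carriers are essential. Include several, holding turn, depth, power, gain and lesion size constant even when they look dim. Use a fresh site for the drug trial. Conclude calcium when brightening follows expressing cells, and its absolute size and reduction by PPADS both exceed those in non-carriers.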